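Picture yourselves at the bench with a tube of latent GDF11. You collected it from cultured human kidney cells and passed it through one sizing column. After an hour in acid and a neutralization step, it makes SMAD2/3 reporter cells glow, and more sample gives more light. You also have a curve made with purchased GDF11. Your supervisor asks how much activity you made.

Ask first whose light that is. Acid can wake host material too, and neither an untreated well nor a tidy titration tells you what woke up.

So add 100 nM GASP1, which selectively blocks GDF11 and GDF8, to parallel wells, and show that it silences comparable standard. Staying below saturation, turn light into concentration, take blocked from unblocked, and correct for dilution. Tell your supervisor that number.

Then challenge it twice. An identically purified, acidified empty-vector preparation should match the leftover signal. And reporter cells expressing the activating protease TLL2 should reveal blockable activity without acid.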